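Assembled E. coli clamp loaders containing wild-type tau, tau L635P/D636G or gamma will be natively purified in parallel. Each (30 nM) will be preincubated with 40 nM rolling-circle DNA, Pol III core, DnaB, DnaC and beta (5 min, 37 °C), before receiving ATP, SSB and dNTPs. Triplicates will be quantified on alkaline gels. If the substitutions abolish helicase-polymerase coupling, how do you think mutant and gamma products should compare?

Tau couples the fork by binding both DnaB and the alpha subunit of Pol III through C-terminal domains that gamma lacks. Gamma complex still loads beta, so core can synthesise behind the helicase, but uncoupled DnaB unwinds roughly ten times more slowly. With no primase present, the gel reports leading-strand extension, and breaking either tau contact should shorten the products.

If a gamma-like result were wrongly attributed to uncoupling while both control complexes behaved properly, the unseen step would be preparation of the mutant itself. A generally inactive loader would also reduce synthesis. However, residues 635 and 636 lie well outside domains I to III, which assemble the loader and load clamps, and the complexes are purified in parallel without refolding. A severe loss of activity is therefore unlikely. It would also chiefly reduce the number of templates extended, giving much less product than gamma. Such a result would warrant a clamp-loading assay on primed DNA.

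Purification could also alter which DnaX forms are present. Proteolysis can clip tau to a gamma-like fragment, while chromosomal wild-type tau could enter mutant complexes. Clipping would have to affect most of the mutant protein to mimic complete uncoupling, which would be obvious on an SDS gel. Host tau should be a small fraction of an overproduced preparation and, with template in excess over loader, would add at most a faint population of long products.

If coupling is abolished, mutant and gamma products should look much alike, with both clearly shorter and containing less total DNA than the wild-type tau products at the same time point. Both should still show extension beyond the starting strand. Length distributions at early times will be the most informative comparison, before long products compress near the top of the alkaline gel.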